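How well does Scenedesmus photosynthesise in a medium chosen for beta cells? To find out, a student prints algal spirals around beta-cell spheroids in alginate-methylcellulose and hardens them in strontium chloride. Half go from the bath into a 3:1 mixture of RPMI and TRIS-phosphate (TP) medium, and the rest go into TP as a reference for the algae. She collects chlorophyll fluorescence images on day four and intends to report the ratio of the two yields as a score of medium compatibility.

A low ratio would condemn a medium in which the algae can thrive. To see why, follow how the number arises.

A saturating pulse closes working photosystem II centres, lifting fluorescence from its steady level F to Fm′. The yield, (Fm′ − F)/Fm′, therefore vanishes as algae die, whenever the injury began.

Her groups differ both in where they spent four days and in what they entered immediately after strontium. Direct entry into the RPMI mixture can cause delayed death, so the ratio confounds transfer with culture.

It follows that both groups need the same safe first step. Remove the strontium, immediately submerge every construct in nitrate-based TP for five minutes, and only then assign the media. Seconds of rinsing leave most of the loss in place. With the full soak, expect the ratio to approach one within four to seven days.

This reasoning does not explain the protection, which is known for just one strain. She can confirm it by retaining an unsoaked group and reading all three on days one, four and seven.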